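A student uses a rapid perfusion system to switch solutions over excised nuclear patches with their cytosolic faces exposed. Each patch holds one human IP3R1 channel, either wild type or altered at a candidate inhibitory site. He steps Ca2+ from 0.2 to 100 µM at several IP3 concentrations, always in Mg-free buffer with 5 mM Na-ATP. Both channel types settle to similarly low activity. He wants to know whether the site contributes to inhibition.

**1. Do these recordings rule out a role for the site?**

They do not. Free ATP acts half-maximally at about 150 µM, so all his solutions were saturating. Under those conditions, an inhibition mutant can look entirely normal. Switching IP3 leaves the problem in place.

**2. What should he load into the perfusion lines next?**

His primary series should contain 100 µM Na-ATP and 1 µM IP3 without Mg2+, at 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+. The upper steps matter because reducing ATP pushes the curve toward higher Ca2+. He should then apply a 5 mM ATP series, on the same patch if it survives. Both sets need suitable chelators and measured free Ca2+.

**3. Which outcome would implicate the site?**

At low ATP, the mutant would activate normally but keep a higher steady open probability where wild type declines. It should also remain shut when IP3 is washed out. Masking is not established for every site, so he should test for it by comparing the two series across independent patches.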